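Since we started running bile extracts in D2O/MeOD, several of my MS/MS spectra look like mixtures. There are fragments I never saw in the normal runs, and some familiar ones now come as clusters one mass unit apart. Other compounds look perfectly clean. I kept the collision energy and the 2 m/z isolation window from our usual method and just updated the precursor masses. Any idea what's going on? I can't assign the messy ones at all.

Most likely your 2 m/z window is letting in more than one precursor. Incomplete exchange spreads each compound over forms one unit apart, and fragmenting them together gives clusters. Coeluting bile components also shift by different amounts, so a previously separate neighbour can enter the window and add unfamiliar fragments. Compounds with few exchangeable hydrogens or no close neighbours stay clean.

Look at the full scan within about 1.5 m/z of each messy precursor, then rerun one with a 0.7 to 1 m/z window centred on the fully exchanged ion. You'll lose some signal, but the spectra should simplify. Fragments that don't follow the precursor's elution profile belong to something else, and may need a shallower gradient to remove.

If the partly exchanged forms are strong, use fresh solvents, flush longer and redissolve the extracts in D2O/MeOD. If clusters survive clean isolation, deuterium is moving during fragmentation, giving losses of H2O, HDO and D2O, for example. That's real chemistry, so treat each cluster as one fragment and avoid using it to locate the labels.

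For the data you already have, take each normal fragment and look for it at steps of 1.0063, up to the precursor's deuterium count. Some of the "new" fragments will probably be old ones shifted. Make your identifications from the normal spectra, and count exchangeable hydrogens from the full scan.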